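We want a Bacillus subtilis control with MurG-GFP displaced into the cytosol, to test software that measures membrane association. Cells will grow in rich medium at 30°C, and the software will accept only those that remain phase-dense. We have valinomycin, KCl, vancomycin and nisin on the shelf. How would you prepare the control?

Lysed cells would normally be the concern, but your phase filter excludes them. What needs thought is using a perturbation to define a known answer. Disturbing a membrane needn't release its proteins, since those that follow domains may just be packed together with them.

Valinomycin is the tempting choice here, but it would give you a supposedly cytosolic standard that is still membrane-bound, and you might reject software that works.

Depolarizing with it clusters fluid domains, probably through MreB, so MurG occupies large foci alongside remaining small ones. Vancomycin also makes large foci, while removing the small ones. Of your three drugs, nisin is the one that displaces MurG into the cytosol, probably by severely disrupting the membrane.

Titrate nisin to reduce growth by 50–70% without lysis, treat at an OD600 near 0.3, and image at 10 and 30 minutes. It produces large foci as well, so label the control as partial displacement, and verify the cytosolic signal by eye, separately from both sizes of focus.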